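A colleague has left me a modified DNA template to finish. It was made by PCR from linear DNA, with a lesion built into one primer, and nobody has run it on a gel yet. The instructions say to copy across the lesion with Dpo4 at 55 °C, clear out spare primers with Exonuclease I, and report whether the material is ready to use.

A rushed report would call the template clean because the primer band faded, when some primers might have become dimers. Dpo4 can extend transiently paired primers at 37 °C, and those duplexes escape Exonuclease I.

With primer levels unknown, I'll remove the polymerase and dNTPs by column right after bypass, add magnesium-containing buffer, and only then digest. I'd omit that column only if sensitive denaturing PAGE showed no primers. The size of the risk hasn't been quantified, so I'll also look for new bands beneath the template before signing off.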